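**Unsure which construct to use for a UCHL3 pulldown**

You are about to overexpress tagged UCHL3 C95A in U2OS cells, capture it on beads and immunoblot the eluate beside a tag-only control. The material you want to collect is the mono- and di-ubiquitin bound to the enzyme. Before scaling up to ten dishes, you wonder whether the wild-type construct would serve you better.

**When the construct causes trouble.** C95A is an unsafe sole bait in a search for new protein substrates. In U2OS overexpression pulldowns it fails to recover Ku80, which wild-type UCHL3 binds and can deubiquitylate in vitro. For such a search, you would score wild type against the tag, retain its partners regardless of the mutant, and examine catalysis in another assay. Whether bound ubiquitin or a change in surface or folding explains the missing Ku80 is undecided.

**What applies here.** Your target is the bound mono- and di-ubiquitin itself. C95A pulls down both species, and wild type does not. Losing Ku80, for whatever reason, takes nothing away from this preparation, whereas switching to wild type would cost you the material you want.

**Action.** Process the mutant and tag-only lysates identically and confirm bait capture. Use a gel and transfer conditions suitable for small proteins, then probe for ubiquitin at roughly 8.5 and 17 kDa. Keep C95A as the bait and scale up.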